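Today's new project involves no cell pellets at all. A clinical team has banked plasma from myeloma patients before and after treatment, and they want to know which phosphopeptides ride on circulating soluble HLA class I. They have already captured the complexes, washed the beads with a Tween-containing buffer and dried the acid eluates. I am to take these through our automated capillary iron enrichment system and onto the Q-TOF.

Peptides stick to a polar surface in 90% acetonitrile, while many detergents and polymers barely do. That holds for plasma HLA too, so I want hydrophilic interaction cleanup. On C18, I would risk discarding hydrophilic ligands and collecting ion-suppressing Tween.

Plasma contains cell-free DNA, and any that co-purified could foul the capillary. Each tube therefore gets an hour at 37 °C with 5 U Benzonase in 100 µL of 20 mM Tris (pH 8) containing 2 mM MgCl₂.

Once I have spiked standards and redried, I'll add 10 µL of 200 mM ammonium formate (pH 3), then 90 µL acetonitrile. That goes over a conditioned 10 µL polyhydroxyethyl aspartamide tip, followed by a 100 µL wash of identical composition. Two 100 µL passes of 50% acetonitrile/0.2% acetic acid release the peptides.

Ahead of Fe-NTA, I'll dry from methanol and esterify twice under the hood with 80 µL anhydrous 3 M methanolic HCl, evaporating after 15 minutes each time to curb side reactions.

I lack evidence on the gain in plasma, so a divided pool will check it against C18 first.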